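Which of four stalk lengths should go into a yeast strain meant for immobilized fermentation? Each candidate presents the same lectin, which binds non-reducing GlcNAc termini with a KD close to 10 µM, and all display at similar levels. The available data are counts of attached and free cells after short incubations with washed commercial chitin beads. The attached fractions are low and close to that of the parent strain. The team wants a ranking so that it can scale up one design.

Repeat the counts on partially chitinase-digested beads, with untreated beads alongside, before ranking anything. The reason follows from how attachment occurs.

Let σ be the density of accessible ends and A the area a cell's lectins can reach. The contact contains about n = σA ends. If each is occupied with probability p, the mean bond number is pσA, which cannot exceed n. Surviving a wash takes several weak bonds together. When n is around one or less, every design fails and the ranking mostly reflects background. Total chitin cannot tell you σ, since ends may be buried.

Cutting chains internally should raise σ. Use combined endo- and exochitinases, starting from the unvalidated range of 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash well, because soluble products lower p. Choose the mildest condition that spares the beads and separates displaying cells from the parent.

On that one batch, rank replicate values of attached/(attached + free) against the parent, remembering that washed-away cells go uncounted. This model is inferred rather than measured, so test the leading design over a full fermentation.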